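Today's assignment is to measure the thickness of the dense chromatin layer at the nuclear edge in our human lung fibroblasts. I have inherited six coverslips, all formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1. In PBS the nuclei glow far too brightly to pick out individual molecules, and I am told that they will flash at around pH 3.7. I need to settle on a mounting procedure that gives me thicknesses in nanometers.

The usual move would be to swap in acidified water, but that would alter the structure I am measuring. Although so little salt suggests swelling, fixed nuclei can lose around two-fifths of their volume in ten minutes. Speed seems to matter, so I'll make the acid on the coverslip, sealing it under fresh PBS plus glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%). Drifting toward pH 3.7 over three to five hours should give less distortion and cleaner flashes. That shrinkage figure comes from just one cell line, so I'll check my own with paired confocal stacks.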